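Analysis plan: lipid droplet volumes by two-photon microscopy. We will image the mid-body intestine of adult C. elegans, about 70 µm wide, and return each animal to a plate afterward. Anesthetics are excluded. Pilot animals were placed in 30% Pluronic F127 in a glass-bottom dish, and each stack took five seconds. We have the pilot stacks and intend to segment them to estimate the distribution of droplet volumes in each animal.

These adults have nothing pressing them against the glass. In gel alone they travel roughly 120 µm during one stack, distorting droplet shapes, so the pilot stacks will not supply volume estimates. Light compression with 40 µm spacers would still leave about 24 µm. Reaching 1–2 µm requires the friction that comes from flattening adults to half their diameter or slightly less.

We will therefore mix uniform 30 µm polystyrene beads into cold gel, mount the worms on slides within two minutes, and press each coverslip onto a single bead layer. Compression will be 1 − 30/70, or 0.57. Imaging will take place near 25°C and last at most ten minutes, which adults tolerate well. We will then dissolve the gel in buffer to recover them.

Because results differ among labs, we will first track a mid-body landmark in several animals every five seconds. Shifts of tens of microns will prompt a check of the gap and remounting. Internal movements of a few microns will be registered before segmentation.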